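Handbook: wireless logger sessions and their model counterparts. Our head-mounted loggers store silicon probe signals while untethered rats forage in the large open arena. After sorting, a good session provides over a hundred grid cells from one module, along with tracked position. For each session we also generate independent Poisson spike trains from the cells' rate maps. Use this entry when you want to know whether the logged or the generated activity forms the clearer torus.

1. From each dataset's movement periods, take both the 15,000 most active population vectors and 15,000 random ones. Either rule alone can decide the winner, because recordings show their torus at high activity and largely lose it under random sampling, while Poisson simulations do the opposite.
2. Simulate again with all rates multiplied by one shared, rectified sum of cosines averaging one, using your spike spectra's peak frequencies. Sample this control both ways. It should follow the recording if high activity marks reliable oscillation peaks.
3. Reduce every subset to six principal components and, by density, to 1,200 points, then compute persistent homology through H2. Identical processing isolates the effect of selection.
4. Judge H1 and H2 separately, since a torus needs two long H1 bars coexisting with one long H2 bar.
5. Repeat over about 20 simulations and draws, because the effect's size is poorly established and needs measuring here.
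6. Report all three datasets under both rules, stating any reversal, so that nobody mistakes unfavorable sampling for a missing torus.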